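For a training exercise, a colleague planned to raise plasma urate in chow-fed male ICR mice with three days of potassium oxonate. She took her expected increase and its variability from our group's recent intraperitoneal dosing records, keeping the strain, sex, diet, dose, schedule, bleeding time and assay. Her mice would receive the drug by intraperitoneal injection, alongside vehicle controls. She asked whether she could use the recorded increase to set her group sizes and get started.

She can. Borrowed predictions become unreliable when an injection response is carried over to gavage. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for up to three days can leave four-hour urate near saline levels, and added inosine lifts it to only about 120 µM. Oral outcomes are mixed across laboratories, however, and 250 mg/kg alone daily for seven days can raise urate in Kunming mice, with kidney injury. Anyone moving to gavage should therefore pilot the regimen and sampling time.

Her mice are being injected, just as the reference animals were, and the other conditions match too. She is making no extrapolation, so the ordinary procedure applies.

1. Take the recorded difference between treated and vehicle means as the expected effect.

2. Calculate group size in the usual way. For 80% power at a two-sided 5% level, the number per group is approximately 16 times the variance divided by the squared difference. Use a t-based calculation if that number is small.

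3. Randomize the mice to drug or vehicle, inject on the established schedule, and bleed at the established time. She has no reason to add inosine or develop a new regimen.

4. Use standards spanning the recorded control and treated concentrations, converting with 1 µg/mL equal to 5.95 µM. Make the stock that day at about 0.5 mg/mL, since concentrated alkaline stocks can crystallize after long cold storage.

5. Process plasma as before, so the values stay comparable. For an acid extraction, dilute it immediately in ice-cold 5% perchloric acid and read it within a day.

6. Compare the treated mice with their concurrent controls and report the difference with its confidence interval. This also checks that the expected response held in her hands.

The review approved her plan as written.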